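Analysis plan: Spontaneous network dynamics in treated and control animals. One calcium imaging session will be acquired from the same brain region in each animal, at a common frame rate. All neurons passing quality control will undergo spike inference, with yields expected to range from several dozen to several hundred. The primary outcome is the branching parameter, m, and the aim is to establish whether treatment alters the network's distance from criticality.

Groups will be compared at one common neuron count. Retaining all neurons could turn unequal yields into an apparent treatment effect, because multistep regression can lose its subsampling invariance when a fixed population is observed in slow frames. Underestimation may be severe below about 100 neurons.

Recordings will first be screened for stationarity. Summed spikes at frame t+k will be regressed on those at frame t, and the slopes fitted as r_k = b·m^k across common lags spanning several autocorrelation times. This will be repeated for many random subsets at each of several sizes.

A blinded analyst will locate the plateau of m against count. The provisional minimum of 125 derives from one model and will be revised accordingly. Each animal will contribute its mean at the selected count, interpreted as a probable lower bound. Animals with fewer neurons will be excluded and reported by group. Entirely flat curves will make matching unnecessary.

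As matching lacks direct validation, sensitivity analyses will use other counts, including one readmitting excluded animals. Time-shuffled slopes should be near zero.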